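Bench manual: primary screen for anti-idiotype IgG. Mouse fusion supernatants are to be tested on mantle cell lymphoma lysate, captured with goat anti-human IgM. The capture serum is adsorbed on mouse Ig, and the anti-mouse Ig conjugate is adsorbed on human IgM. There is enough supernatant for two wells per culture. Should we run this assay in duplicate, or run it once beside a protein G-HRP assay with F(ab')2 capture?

The detail that matters is that the conjugate sees mouse IgM, which some fusion wells will contain. In this sandwich, IgM secretors read positive across the board even with both reagents adsorbed. Duplicates would simply repeat the false hits, so plan on the two different assays.

1. First test unrelated mouse IgM and IgG at culture-supernatant concentrations, with lysate and without. A positive IgM confirms the need for the second detector, whereas IgG alone would give false reassurance.
2. Coat the second plate with F(ab')2 anti-human IgM and develop with protein G-HRP. An intact goat coat would bind protein G itself. This plate detects neither human nor mouse IgM, so even specific IgM clones will be blank.
3. Develop the first plate with anti-mouse Ig as planned, because it picks up the range of mouse subclasses better.
4. Isotype all hits. Those missing from the protein G plate may include weakly detected IgG worth saving.
5. Repeat the hits with lysate omitted to exclude antigen-independent signal, and take the IgG clones that go blank into idiotype specificity tests.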